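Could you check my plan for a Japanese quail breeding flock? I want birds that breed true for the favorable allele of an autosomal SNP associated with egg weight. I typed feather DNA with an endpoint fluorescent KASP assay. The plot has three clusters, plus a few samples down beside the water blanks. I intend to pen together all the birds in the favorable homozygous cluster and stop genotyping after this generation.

Measure copy number at the marker in every prospective breeder before penning them together. Endpoint fluorescence tells you which alleles amplified, but it does not reliably count them. A bird with one favorable allele opposite a deletion can land among the true homozygotes. Your samples beside the blanks may contain poor DNA, or they may come from birds with two deleted copies.

1. Extract those samples again. Test them and your candidates for the marker region, a neighboring segment and an unlinked control. Persistent marker failure with a good control suggests a genetic cause. Primers placed farther out will help separate a simple primer mismatch from missing DNA.

2. If DNA is missing, walk outward with further amplicons and sequence across the gap. If exons are involved, confirm their loss in cDNA. Keep affected birds apart as references.

3. Estimate the burden. With random mating, q is the square root of the fraction of deletion homozygotes, and carriers make up 2q(1−q). One homozygote per hundred birds would imply nearly one carrier in five. Finding none would not clear a small flock.

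4. Run digital PCR on all chosen males and females, comparing the marker region with a single-copy autosomal locus. Avoid a Z-linked reference, since its dosage differs between the sexes. Require a ratio near 1, and remove birds near 0.5. This step matters most, so first check that the assay separates known genotypes. Offspring of a deletion homozygote that still amplify the marker make good one-copy standards.

5. Mate cleared birds in single pairs, and recheck the chicks' SNP calls and copy number before mixing families. An unexpected blank sends both parents back for testing.

Your plot alone cannot establish that a deletion exists. Once every founder has two verified favorable copies, you can reasonably stop routine typing.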